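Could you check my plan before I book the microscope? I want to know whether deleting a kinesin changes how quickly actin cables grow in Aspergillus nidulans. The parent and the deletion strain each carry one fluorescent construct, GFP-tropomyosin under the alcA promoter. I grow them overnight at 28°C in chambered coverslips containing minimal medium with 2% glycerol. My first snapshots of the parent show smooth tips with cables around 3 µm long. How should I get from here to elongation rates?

Keep your medium and book the microscope. Glycerol causes trouble when alcA drives Lifeact, because even derepressed expression makes enough of that peptide to stabilize cables and slow their growth about sixfold. Such strains need the lower expression given by 2% threonine plus 0.01% glucose. Your only construct is GFP-tropomyosin, for which glycerol gives roughly native levels. The mixture would leave you without clear cables, and threonine alone would cut their elongation rate by about half.

1. Grow both strains in 2% glycerol as before, matching inoculum, volume and growth time, and image them in that medium.
2. Film each tip for 30–60 s, taking a frame every 100–200 ms.
3. Choose cables that stay in focus, and divide the length gained during each growth phase by its duration. Score shrinkage separately, and note the length just before disassembly.
4. Compare the strains across several hyphae from independent cultures.

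Expect the parent's cables to be about 2–5 µm long and to grow at roughly 0.4–0.6 µm/s. Your snapshots already fit that length range.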